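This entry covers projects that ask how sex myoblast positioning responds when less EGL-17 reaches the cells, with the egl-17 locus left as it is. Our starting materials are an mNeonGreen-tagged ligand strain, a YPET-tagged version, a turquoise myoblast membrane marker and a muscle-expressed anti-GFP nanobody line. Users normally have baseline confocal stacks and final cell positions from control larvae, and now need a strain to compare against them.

Use muscle-expressed EGL-15(5A) to soak up the ligand, and verify that it does so. The nanobody line can leave EGL-17::YPET uncaptured, giving misleadingly normal animals, and it does not recognise mNeonGreen.

1. Insert a single safe-harbour copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. The isoform matters because 5B serves LET-756.
2. Cross in the mNeonGreen ligand and myoblast marker, so that you can measure uptake within cell outlines.
3. Require ligand signal on muscles near the source, absent from controls, before scoring anything. Without it, normal positions are uninterpretable. Subtract gut autofluorescence using 445 nm excitation and emission near 642 nm.
4. Score both myoblasts once migration should be complete. Roughly half will still arrive correctly, because the sink removes only part of the supply.
5. Compare ligand in z-projections of correctly placed, stage-matched cells with a Mann–Whitney test. Cells that stop short are farther from the source, which would confound the comparison.
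6. Examine the muscles for abnormalities, since the added receptor might signal or bind other ligands.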